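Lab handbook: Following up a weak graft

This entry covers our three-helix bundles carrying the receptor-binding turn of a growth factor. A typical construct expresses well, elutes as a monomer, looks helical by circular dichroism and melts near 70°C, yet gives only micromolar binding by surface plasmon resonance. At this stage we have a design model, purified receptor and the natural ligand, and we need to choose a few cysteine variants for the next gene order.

1. Mutate the contacts your graft omits in the natural ligand, and measure its KD. This sets a realistic target.
2. Search the entire bundle for interhelical pairs with Cβ separations of 3.5–4.5 Å and χ3 near ±90°. Spare receptor contacts and residues that shape the turn, since binding depends on them.
3. Always order a scaffold-only pair joining the far ends of the two helices carrying the turn. Even a heat-resistant bundle can be splayed, and tying stiff helices at one end may reposition the other. Such a bond can improve affinity more than tenfold and beat nearby bonds, so a local search can miss your best variant.
4. Add one pair near the graft junctions and one linking the motif to the third helix. Evidence for distant sites is thin and the mechanism is inferred, so all three locations need testing.
5. Measure every variant beside its parent, because none is safely neutral. Scout from 5 nM to 50 µM, then run a twofold series around each KD, allowing for slower dissociation.
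6. Exclude disulfide-linked dimers, rank by affinity and off-rate, and compare with your target. Melting temperature does not establish correct geometry.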